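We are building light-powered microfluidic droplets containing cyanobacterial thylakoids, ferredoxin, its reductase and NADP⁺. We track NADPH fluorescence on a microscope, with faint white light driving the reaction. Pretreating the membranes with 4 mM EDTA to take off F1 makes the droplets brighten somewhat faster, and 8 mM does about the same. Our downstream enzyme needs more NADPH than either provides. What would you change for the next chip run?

Most people would declare uncoupling exhausted and load more membrane, but that leaves each membrane short of light. EDTA dislodges phycobilisomes alongside F1, and under faint illumination the missing antennae erase much of your gain.

Before encapsulation, strip at 10 mM EDTA, then wash into 10 mM MgCl₂ buffer. Let purified phycobilisomes bind for 20 minutes in darkness, and pellet to discard the excess. Increase their amount until brightening gets no faster. Output should roughly double over unstripped membranes. Check it in bulk against unstripped membranes given the same antennae plus 5 µM FCCP, which it should nearly match.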